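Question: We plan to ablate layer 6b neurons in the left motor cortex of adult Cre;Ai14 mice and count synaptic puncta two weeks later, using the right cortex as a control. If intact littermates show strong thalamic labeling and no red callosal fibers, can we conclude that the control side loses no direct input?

Best answer: Your control depends on a negative from a method proven only on an abundant target. Scarcer things can be present and still read as background. Flow staining that finds LRRK2 protein in human immune cells can miss it in mouse cells, probably because they contain less.

Here the scarce target is the crossing axons. Your ablation could remove input from the control side too, shrinking the apparent effect.

Ai14 can label layer 6b's thalamic route clearly while missing its callosal route completely, so trace before ablating. Inject 200 nL of AAV2-CAG-Flex-ArchT-GFP into one motor cortex, include some larger injections, and wait three to four weeks. Inspect the callosum and the opposite motor cortex. If green branches arrive there, use separate sham animals as controls.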